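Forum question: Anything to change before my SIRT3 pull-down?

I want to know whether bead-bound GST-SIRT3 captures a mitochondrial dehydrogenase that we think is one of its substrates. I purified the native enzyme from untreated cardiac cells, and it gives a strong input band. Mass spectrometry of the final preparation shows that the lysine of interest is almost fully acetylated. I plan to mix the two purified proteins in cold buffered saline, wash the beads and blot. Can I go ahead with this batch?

Best answer: Yes, use this batch. Material from untreated cells causes trouble when cellular sirtuins have removed the acyl group before harvest. The protein then blots well but may bind the bait poorly, and you would treat living cells with nicotinamide to build up the modified form. Your mass spectrometry shows that the group is present on the very material going into the tube, so there is nothing to build up. Run the binding as planned, without NAD⁺, include GST-only beads, and compare the bound signal with the input.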